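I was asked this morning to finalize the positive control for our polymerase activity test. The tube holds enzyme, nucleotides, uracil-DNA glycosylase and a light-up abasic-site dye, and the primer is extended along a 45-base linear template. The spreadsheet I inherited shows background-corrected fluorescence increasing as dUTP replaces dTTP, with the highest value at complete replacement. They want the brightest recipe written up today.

A rushed answer borrowed from overnight rolling circle work would prescribe 1% dUTP and leave most of these products without a single label. Low fractions win when a circle supports hours of continuing synthesis, giving them time to overtake the uracil-rich mixes. My template is short and linear, so the polymerase soon reaches its end. Each product offers only a few positions for uracil, and I want them filled. I can take the spreadsheet at face value, and I will write up the control with 100% dUTP.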